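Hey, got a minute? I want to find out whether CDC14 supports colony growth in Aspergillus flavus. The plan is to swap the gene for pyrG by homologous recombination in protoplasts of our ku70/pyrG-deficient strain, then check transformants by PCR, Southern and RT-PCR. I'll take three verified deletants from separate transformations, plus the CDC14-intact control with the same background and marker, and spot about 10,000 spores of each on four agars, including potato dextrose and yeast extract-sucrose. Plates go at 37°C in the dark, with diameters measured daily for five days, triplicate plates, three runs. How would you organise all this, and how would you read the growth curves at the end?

Attributing a growth difference to CDC14 depends on the strains being otherwise equivalent. Protoplasting and transformation can introduce stray mutations, but to mislead here, similar defects would have to arise in three separate transformations while sparing the control. That is unlikely, particularly as ku70 deficiency suppresses ectopic integration and the Southern checks for extra copies. Marker effects are another possibility, since inadequate pyrG expression limits growth. The control's matching marker removes the main difference, and any residual position effect can be checked with uridine and uracil if a defect appears only on pyrimidine-poor media.

The work should begin with single-spore purification, followed by PCR across both junctions and within the gene, Southern blotting and RT-PCR. Verified strains can then be stocked and grown side by side to provide fresh conidia of equal age for each run. A central 2 µl spot at 5 × 10^6 spores per ml delivers 10,000 spores. Four strains on four agars in triplicate require 48 plates per run, or 144 overall, poured to equal depth. Two perpendicular diameters should be recorded at the same time daily, handling plates gently to avoid satellite colonies and noting density and sporulation.

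The design is sound as planned. For each medium, diameter should be plotted against time and the linear portion fitted, excluding readings near the plate edge; half the slope is the radial growth rate. Each deletant is compared with the control from the same run. A consistently lower slope in all three means CDC14 supports colony extension, while parallel but delayed curves suggest slower germination or establishment. A difference confined to certain agars indicates a conditional requirement, and one discordant deletant suggests a strain-specific change. Overlapping curves mean CDC14 is dispensable for radial growth under these conditions.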